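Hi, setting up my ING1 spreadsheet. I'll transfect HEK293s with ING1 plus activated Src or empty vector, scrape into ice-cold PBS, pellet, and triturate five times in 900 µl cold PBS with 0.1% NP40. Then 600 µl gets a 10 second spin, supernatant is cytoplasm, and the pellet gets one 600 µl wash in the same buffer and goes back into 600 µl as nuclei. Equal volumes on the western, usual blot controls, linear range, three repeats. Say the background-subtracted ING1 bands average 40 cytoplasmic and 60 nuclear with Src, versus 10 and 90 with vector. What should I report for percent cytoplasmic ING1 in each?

The arithmetic depends on both lanes representing the same number of cells. Your cytoplasm comes from 600 µl of lysate, and the nuclei from that same aliquot go back into 600 µl. Equal volumes are therefore equal cell equivalents, provided you add sample buffer equally, and the unused 300 µl needs no correction.

If the answer turned out wrong, I'd first look for cytoplasm or intact cells in the pellet. Leftover supernatant of roughly 20 µl is only about 3% of the cytoplasm, and the wash removes most of that. Unbroken cells matter more in principle, but to make a true 40% look like 10%, three quarters of the vector cells would have to escape lysis while the Src cells lysed fully. That is implausible for HEK293 cells exposed twice to NP40, and it would put obvious tubulin or GAPDH in the nuclear lane.

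The step that fraction markers could miss is soluble ING1 leaking from nuclei, either into the cytoplasm or into the discarded wash, while histones and lamins stay behind. To create your difference, Src samples would have to leak about a third of their nuclear ING1 beyond what vector samples lose. ING1 binds chromatin, the procedure is cold and fast, and the vector result shows good retention, so I wouldn't expect that much. Imaging would be the independent check if you later want to claim nuclear export specifically. Shear the DNA in the nuclear samples so that they pipette accurately.

Report 40% cytoplasmic ING1 with Src and 10% with vector, calculated as 100 × cytoplasmic / (cytoplasmic + nuclear). That is an increase of 30 percentage points, or fourfold, in the cytoplasmic share of recovered ING1. In the spreadsheet, calculate the percentage for each repeat and then average those values, with no volume correction.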